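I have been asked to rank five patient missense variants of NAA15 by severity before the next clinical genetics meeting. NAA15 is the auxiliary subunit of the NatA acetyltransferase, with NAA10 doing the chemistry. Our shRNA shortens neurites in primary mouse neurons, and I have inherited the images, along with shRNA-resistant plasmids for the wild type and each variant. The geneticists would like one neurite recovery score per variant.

The usual approach would be to transfect each NAA15 plasmid with the shRNA and divide its recovery by the wild type's. But wild-type NAA15 alone might barely rescue, leaving me dividing by noise. The neurons' own NAA10, though untargeted, may be too scarce to pair with the added protein. I could end up blaming a perfectly specific hairpin.

So my first job is a working wild-type reference, with NAA10 supplied too.

I'll express NAA15 with and without NAA10 and blot soluble and total protein. If NAA10 increases the soluble share, that is my warning.

Then I'll set up a non-targeting control and four shRNA groups, receiving empty vector, resistant NAA15, NAA10, or both. Each rescue gets compared with both the knockdown and the control. Recovery only with both would support a specific defect whose rescue needs the partner. Knocking down NAA10 separately should also shorten neurites.

Both plasmids need promoters active in the same neurons at the same time. I'll also give NAA10, and the pair, to neurons without knockdown, in case extra protein changes outgrowth by itself.

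With NAA10 present, I'll titrate NAA15 in small steps and take the lowest dose that rescues fully. Swapping in catalytically inactive NAA10 will tell me whether recovery requires acetylation.

Only then do the variants go in, all with NAA10 and at comparable protein levels. Using mean neurite lengths, my score is (variant − knockdown) / (wild type − knockdown). I mustn't call a score near one benign, because forced co-expression can hide instability. Solubility and enzyme activity get their own measurements and their own columns in the report.

The support I know for this design comes from a different complex in one tissue, and the mechanism there is inferred. NAA15 may rescue unaided, which my single-subunit group will reveal.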